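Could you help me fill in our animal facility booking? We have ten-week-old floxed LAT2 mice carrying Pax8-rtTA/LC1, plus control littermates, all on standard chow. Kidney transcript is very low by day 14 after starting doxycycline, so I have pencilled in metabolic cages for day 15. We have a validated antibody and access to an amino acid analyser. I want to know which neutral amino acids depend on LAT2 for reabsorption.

Move the booking to days 32–36 and reserve a later fallback. Your qPCR shows that the supply of new LAT2 is being cut off, but tubular cells can keep existing transporter for weeks. On day 15, most of it could still be working in the cortex, and normal urine would tell you very little.

1. Run a pilot with kidneys taken at about two, four and five weeks. Dissect cortex from medulla and immunoblot membranes from each. Cortex does most amino acid reabsorption and can lose protein more slowly, which whole-kidney lysate obscures. Co-stain sections for LAT2 and B0AT1 to inspect the proximal tubules.
2. Normalize each band for loading and calculate depletion as 1 − knockout/control. You want about 90% in cortex. If week five falls short, use the fallback.
3. Induce the main cohort at one age. Give knockouts and controls 2 mg/mL doxycycline in 2% sucrose on days 0–10, then again on days 28–30.
4. By day 28, divide each genotype between isocaloric 18% and 40% casein diets. Other carriers may cope with an ordinary load, so chow alone could reveal little even after LAT2 has gone.
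5. Accustom the mice to the cages on days 32–34, with food available for 16 hours from lights-off.
6. Collect urine on days 35–36, then take plasma and kidneys. Run the whole urinary panel, since substrates of partner transporters can spill over too. Normal plasma does not exclude a substantial urinary leak.
7. Repeat the regional blots and staining on these mice. Transcript measurements cannot replace that check.

Treat five weeks as a starting point. It is borrowed from limited experience with LAT4, and the booster's contribution beyond simply waiting is unknown. Your pilot will show whether LAT2 clears faster or slower.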